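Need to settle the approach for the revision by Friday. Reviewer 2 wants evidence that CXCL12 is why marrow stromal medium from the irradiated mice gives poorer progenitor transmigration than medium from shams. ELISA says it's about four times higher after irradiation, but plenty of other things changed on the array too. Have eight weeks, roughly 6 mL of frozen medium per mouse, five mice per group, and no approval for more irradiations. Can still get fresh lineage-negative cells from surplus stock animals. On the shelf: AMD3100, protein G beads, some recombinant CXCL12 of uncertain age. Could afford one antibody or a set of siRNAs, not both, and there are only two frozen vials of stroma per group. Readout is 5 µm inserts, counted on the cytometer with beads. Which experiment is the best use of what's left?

Buy an anti-CXCL12 antibody that works for immunoprecipitation, and do depletion with add-back on the medium you already have. That tests CXCL12 while leaving the other changes in place. The siRNAs would gamble your few stromal vials, and AMD3100 alone is hard to interpret because it also blocks normal migration towards CXCL12.

CXCL12 normally attracts progenitors, so more of it giving less migration needs explaining. Excess can desensitise CXCR4, or flatten the gradient if the medium is in with the cells. Spend the first two weeks running a dose response in sham medium, in your usual arrangement, spanning both ELISA values. This also tests your old recombinant, which should attract cells at around 100 ng/mL in the lower well. Replace it if it doesn't. If raising sham medium fourfold improves migration, excess CXCL12 alone is unlikely to be the explanation.

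Next, bind about 5 to 10 µg of antibody per mL of medium to the protein G beads, wash, and rotate with medium for two hours at 4 °C. Use control IgG beads for mock depletion, and confirm removal by ELISA on a pilot aliquot.

For each irradiated mouse, compare mock-depleted medium, fully depleted medium, medium reduced to the sham level, and that reduced medium with recombinant added back. The sham-level arm matters most, since complete removal may itself lower migration. Make it by mixing three parts depleted with one part mock-depleted medium. Run mock-depleted sham medium alongside, with and without a fourfold spike.

Duplicates at 600 µL take 4.8 mL per irradiated mouse, so switch to 96-well 5 µm inserts if you can, which need under half that. Use one pooled cell preparation per run, include AMD3100 at about 5 µM in sham medium to confirm CXCR4 dependence, and analyse by mouse.

Rescue that is reversed by add-back answers the reviewer. If verified depletion doesn't rescue, report that and soften the claim.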